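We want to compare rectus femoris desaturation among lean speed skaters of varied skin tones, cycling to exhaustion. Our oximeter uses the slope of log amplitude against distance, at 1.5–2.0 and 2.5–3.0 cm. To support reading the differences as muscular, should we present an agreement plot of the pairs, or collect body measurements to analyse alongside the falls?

Most people would query skin tone, but your slope method largely cancels thin pigment. I'm more concerned that you'd be validating one reading with another taken through the same layers. Shared dependence produces shared errors, much as proteins released from one kind of tether would all seem to travel slowly through a cell if the release were slow.

Both your pairs sample fat, which desaturates less than muscle. Even a skater's few millimetres probably flatten both responses, so a tight agreement plot could accompany differences that aren't muscular at all.

Choose the body measurements, specifically adipose thickness beneath the probe. Fit each pair's fall, from light pedaling onward, against thickness, and give the slope's confidence interval. Check too for higher total hemoglobin at the long pair, which suggests layering. If thicker fat predicts smaller falls, account for it when comparing skaters.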